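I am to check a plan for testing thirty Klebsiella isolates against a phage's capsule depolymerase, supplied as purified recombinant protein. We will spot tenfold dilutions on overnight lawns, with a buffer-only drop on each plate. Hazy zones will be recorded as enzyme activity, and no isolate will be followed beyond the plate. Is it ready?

The buffer might mark the lawn, but the blank drop will expose that. What makes me pause is stopping at a visible endpoint, since activity can go unrecorded when the endpoint needs further events. A yeast killing assay, for instance, misses nuclease cuts that cells survive. With whole phage, a hazy zone without plaques can conceal replication that fails to spread through agar, and I would measure titre change in broth before assigning host status.

That requires something able to replicate. This protein comes without a phage genome, so there are no progeny to overlook, and the haze is the effect we want.

I'll approve the plan as written, and report the lowest concentration giving a zone on each isolate.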